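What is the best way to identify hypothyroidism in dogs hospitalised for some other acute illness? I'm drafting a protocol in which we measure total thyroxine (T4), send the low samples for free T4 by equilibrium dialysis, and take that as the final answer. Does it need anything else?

It needs a retest once the dog is well. Dialysis free T4 can be low in sick dogs that have low total T4 and perfectly good thyroids, so your draft risks medicating them for life. Withhold the diagnosis and repeat the panel after recovery. Two to four weeks after discharge is a reasonable window.

Whether the inpatient test is useful depends on local performance, as laboratories get different results. The share of these dogs testing normal is reportedly as low as about 40% or as high as 97%. Ask your laboratory specifically about sick dogs with low total T4 later shown not to be hypothyroid. Its overall figure includes dogs with normal total T4, which nearly always pass.

If it can't tell you, collect admission results from around 20 such dogs, following them up whether free T4 was low or normal. If almost all were normal, keep the inpatient test to help avoid false diagnoses. If many were low, postpone testing where you can. Either way, write "recheck after recovery" beside every low result.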